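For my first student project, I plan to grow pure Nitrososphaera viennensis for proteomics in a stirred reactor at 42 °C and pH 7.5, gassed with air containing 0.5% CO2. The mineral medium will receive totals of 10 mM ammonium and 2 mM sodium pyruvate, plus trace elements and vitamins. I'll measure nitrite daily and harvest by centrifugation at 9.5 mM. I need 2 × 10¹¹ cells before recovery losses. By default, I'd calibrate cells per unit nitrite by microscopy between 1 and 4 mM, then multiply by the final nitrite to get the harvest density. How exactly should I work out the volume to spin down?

The volume is 2 × 10¹¹ cells divided by the density of suspended cells at harvest, so the question is whether nitrite can supply that density. Nitrite records cumulative ammonia oxidation. It tracks cell number when yield is constant, cells stay intact and they remain in suspension, conditions best met in young, dilute cultures. A calibration between 1 and 4 mM tests them only there, whereas more than half of the final nitrite will be made afterwards.

Some possible departures are unimportant. Continuous CO2 supply should cover the small carbon demand. Ammonia stripping could delay or prevent reaching 9.5 mM, but would not itself alter cells made per nitrite. Pyruvate serves mainly as a peroxide scavenger, so substantial heterotrophic growth without nitrite production is not expected.

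Constant yield is harder to defend. By harvest, the cells will have experienced rising nitrite, a longer draw on trace nutrients and a fall in ammonium to 0.5 mM or less. Ammonia oxidizers can keep producing nitrite while division slows, so a smooth nitrite curve would not reveal the change. This organism can also form biofilms, and cells on the walls and probes contribute nitrite without entering the centrifuge bottles. Both effects would make the extrapolation overestimate the harvest. If, for illustration, suspended cell numbers stopped rising at 5 mM, the calculated volume would contain only 53% of the target.

The early calibration is therefore suitable for provisional reactor sizing, with generous spare volume, and nitrite for timing the harvest. The volume itself should come from microscopy of a well-mixed sample taken just before spinning, counting about 400 cells across replicate preparations for roughly 5% counting error. The volume in litres is then 2 × 10⁸ divided by the count per millilitre. A hypothetical count of 5 × 10⁷ per millilitre would require 4 litres, rounded up to about 4.5 to cover that error.

Extrapolating to 9.5 mM carries a real risk of a short harvest, so the direct count should set the volume.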